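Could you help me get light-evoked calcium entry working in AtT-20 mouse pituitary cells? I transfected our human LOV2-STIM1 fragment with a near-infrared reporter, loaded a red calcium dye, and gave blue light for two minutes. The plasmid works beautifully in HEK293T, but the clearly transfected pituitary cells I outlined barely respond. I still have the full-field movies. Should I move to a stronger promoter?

First, reopen those movies and plot response against reporter brightness for every positive cell, including the faintest ones and the nonresponders. Calculate (F − F0)/F0 about 100 seconds into illumination, where F0 is the unstimulated signal. Inspect the shape and test the correlation two-sided.

Your actuator depends on the cell's own Orai channels, and in that arrangement higher expression can give smaller responses, however well it works in HEK293T. You may have outlined your worst responders, and a stronger promoter would make more of them. The evidence comes from one β-cell line, so your plot must decide whether pituitary cells behave similarly.

Plot resting signal against brightness too, because a raised F0 shrinks normalized responses. Nuclear NFAT in cells fixed in darkness is a separate check for leak.

If responses fall with brightness, lower the expression or put human Orai1 on the actuator's transcript. The matching channel should make responses largely independent of expression. Run both constructs side by side and confirm that bright cells recover. Strong responses with a flat slope count as success.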